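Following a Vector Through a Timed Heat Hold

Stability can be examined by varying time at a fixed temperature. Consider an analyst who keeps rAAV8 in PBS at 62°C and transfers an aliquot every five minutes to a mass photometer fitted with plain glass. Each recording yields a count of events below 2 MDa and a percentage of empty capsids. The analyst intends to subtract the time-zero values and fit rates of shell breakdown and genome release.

Time zero is an unsuitable baseline because the background changes during the hold. Spurious small signals accompany capsids repeatedly touching and leaving glass, so buffer alone cannot reproduce them. Heated VP1/VP2-containing capsids stick, suppressing these signals, whereas VP3-only capsids keep leaving.

At each time, retain negative masses and divide capsid departures by arrivals plus departures. Low-mass spreads of both signs that follow this fraction suggest an artifact, and fragments require confirmation by sedimentation velocity. Released DNA can be real, so digest genome-sized peaks with nuclease. Fit ejection rates only with verified empty-free stock or an internal standard, since selective loss of full capsids also raises the empty percentage.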